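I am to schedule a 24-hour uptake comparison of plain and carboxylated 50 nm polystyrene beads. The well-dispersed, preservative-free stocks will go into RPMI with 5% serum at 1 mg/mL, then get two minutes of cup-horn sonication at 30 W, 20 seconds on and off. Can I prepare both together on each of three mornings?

Azide toxicity is the usual worry with bought beads, but these contain no preservative.

More interesting is that two surfaces will share one processing step. That can tilt a comparison whenever the step falls outside one material's comfortable range. Aminated beads would be a case in point: this sonication aggregates them, although vortexing leaves them initially mostly single despite almost no zeta potential. They would need their own preparation, just before dosing.

My list, though, has only plain and carboxylated beads. At this size and concentration, in this medium, both disperse well at these settings and remain dispersed over a day. Neither is handicapped. I'll book one sonicator session each morning and treat both alike.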